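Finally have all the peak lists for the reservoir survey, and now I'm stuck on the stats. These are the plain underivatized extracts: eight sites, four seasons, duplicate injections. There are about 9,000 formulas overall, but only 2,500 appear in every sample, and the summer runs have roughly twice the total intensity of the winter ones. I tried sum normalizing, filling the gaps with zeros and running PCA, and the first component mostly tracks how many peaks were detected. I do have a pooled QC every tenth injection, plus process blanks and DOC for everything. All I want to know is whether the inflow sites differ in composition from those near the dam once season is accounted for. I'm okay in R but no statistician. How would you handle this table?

I'd put all samples on a common detection threshold, then compare inflow and dam using Bray-Curtis distances and PERMANOVA. Your first component is probably a detection artifact: stronger runs reveal more small peaks, and the zeros make that look like chemistry.

Clean the table first. Drop formulas under about five times the process blank or with a QC relative standard deviation above 30%, correcting any clear drift beforehand. Keep peaks found in both injections and average them, giving 32 samples. Divide each sample by its summed intensity over the shared core formulas, find the highest detection limit on that scale, and zero everything below it in every sample. Keep formulas present in at least three samples, then rescale each sample to sum to one.

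In vegan, run vegdist on the square roots and plot a PCoA. The QCs, processed alike, should cluster tightly, and the first axis should track peak count much less. Don't divide by DOC, but check whether the carbon concentration injected explains the stronger summer signal.

For the test, use adonis2(d ~ season + zone, data = meta, by = "margin", permutations = ctrl), where zone is inflow or dam. Repeat visits aren't independent, so shuffle whole sites with ctrl <- how(plots = Plots(strata = meta$site, type = "free"), within = Within(type = "none")). With four sites per zone, the smallest attainable p is about 0.03, so report R² too. Check betadisper, since unequal spread can mimic a shift, and look at each season separately in case the difference reverses.

Finally, repeat the analysis on just the 2,500 shared formulas, using centered log ratios and Euclidean distance. If both agree, missing peaks aren't driving your conclusion. If peak count still dominates the first analysis, report this one, noting that it omits formulas unique to either zone. Plotting intensity-weighted H/C, O/C and aromaticity by zone and season will show what actually differs.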